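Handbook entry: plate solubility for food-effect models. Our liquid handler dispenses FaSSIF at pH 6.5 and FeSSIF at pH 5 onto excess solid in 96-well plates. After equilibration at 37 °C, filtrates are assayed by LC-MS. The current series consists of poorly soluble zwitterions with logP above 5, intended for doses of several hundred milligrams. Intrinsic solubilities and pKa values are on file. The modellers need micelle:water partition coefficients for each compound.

These are lipophilic zwitterions, and neither medium contains fatty acid. Oleic acid can roughly halve their fasted solubility, so the routine plate can overpredict fasted exposure and understate the food effect.

1. Add matching wells supplemented with oleic acid and cholesterol, respectively 0.53 and 0.027 mg/mL for fasted medium and 6.5 and 0.72 mg/mL for fed. Matching isolates the lipids' effect.
2. Run both fasted media at pH 6.5 and both fed media at pH 5, 6.5 and 7, because the fed shift can reverse with pH. Record final pH.
3. Allow for fivefold shifts either way when diluting, so readings stay within calibration.
4. Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W) separately to the standard and supplemented pairs, because it has no composition term. S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B is bile salt molarity, and W is 55.6 M.
5. Submit both sets, provisionally favouring the supplemented one. Supporting evidence is thin, so check against fasted clinical exposure when available.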